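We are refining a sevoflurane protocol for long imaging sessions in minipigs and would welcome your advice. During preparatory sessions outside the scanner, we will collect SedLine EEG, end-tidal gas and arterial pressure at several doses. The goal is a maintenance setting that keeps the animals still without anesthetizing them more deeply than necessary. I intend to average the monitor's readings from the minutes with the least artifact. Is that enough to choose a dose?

Review the raw trace, suppression ratio and muscle activity at every dose before selecting any minutes. In dogs, SedLine sometimes marks heavily suppressed EEG as artifact in the absence of movement. If your pigs behave similarly, choosing the cleanest minutes could hide suppression and make an excessive dose look suitable.

Sort flagged periods by what you see. Treat a nearly flat trace with low muscle activity and acceptable impedance as likely suppression, and promptly check the vaporizer and blood pressure. Raised muscle activity favors movement, while poor impedance favors a faulty electrode. Examine the clean minutes too, as heavy suppression can occur with little artifact.

The canine evidence is limited and may not transfer to pigs. Even in dogs, mean artifact at maximal suppression can run well above awake values on sevoflurane and below them on isoflurane or propofol, with no known explanation. Build the rest of your plan around finding out what your animals do.

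1. Write down the movement and the suppression you expect at each dose. Provisionally, expect some artifact with movement, very little with continuous anesthetic EEG, and either outcome with heavy suppression.
2. Use your first sessions as pilots, saving the waveform and all three indices on one clock. Note where heavy suppression appears and whether flags accompany it.
3. If they do, lighten anesthesia without touching the electrodes. Artifact that subsides as continuous EEG resumes supports suppression as the cause.
4. Verify the reported suppression ratio by hand as 100 × suppressed time / total time.
5. Make per-pig summaries at each dose before averaging, and plot each pig's artifact against its suppression and muscle activity. Do not derive a conversion between them.
6. List the minutes rejected per dose, and see whether you would choose the same maintenance setting with those minutes restored.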